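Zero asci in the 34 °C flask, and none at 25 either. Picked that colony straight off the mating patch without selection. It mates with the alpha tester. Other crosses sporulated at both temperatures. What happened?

You almost certainly picked a haploid colony of the MATa parent. An a/alpha diploid wouldn't mate with either tester, whereas a MATa haploid mates with the alpha tester and can't sporulate at any temperature. Mating patches contain plenty of unmated cells, so this is easy to do without selection. Your other crosses show that the medium and temperatures were fine.

To get the diploid, I'd do the following.

1. Go back to the patch, or mix roughly equal amounts of freshly grown parents on YPD and leave them at 30 °C for four hours to overnight. Dumbbell-shaped or three-lobed zygotes at around four hours tell you that mating is working.

2. If the parents have complementary markers, streak onto medium where only the diploid can grow, such as a double dropout or a plate with both drugs. Streak each parent alongside to check the selection.

3. If you can't select, pull six to ten zygotes from a fresh mating with the dissection needle. Without a micromanipulator, streak for single colonies and screen a dozen or two.

4. Test the purified colonies against both mating testers and keep two or three that mate with neither. MAT locus PCR gives a same-day answer, with both bands in a diploid, but use a well-isolated colony because a mixture of haploids also gives both.

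5. Freeze the confirmed diploids and repeat the sporulation at 25 and 34 °C, with one of your successful crosses as a control.

If you find no zygotes and nothing grows on selection, check both parents against the testers, since they may both be MATa through a labelling or streaking mix-up. In that case, recover the alpha parent from the freezer and verify it before crossing again.

You can discard the current flasks, as more time won't help. Leave those zeros out of your temperature comparison, because this cross hasn't actually been tested yet.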